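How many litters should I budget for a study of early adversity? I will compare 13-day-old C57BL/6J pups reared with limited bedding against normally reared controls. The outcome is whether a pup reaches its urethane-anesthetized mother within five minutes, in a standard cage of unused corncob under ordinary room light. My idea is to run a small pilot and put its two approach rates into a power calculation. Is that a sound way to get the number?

Piloting in a clean cage is the usual way to control odors, but it can give your calculation the wrong inputs. Experience at the bench is that most pups this age freeze on all-clean bedding. With controls also failing to arrive, the group difference can shrink, and you could budget far too many litters or abandon a real effect.

Run both the pilot and the study on 30 cc of each litter's own soiled bedding mixed into 100 cc of clean corncob. Match the collection spot and days since cage change across litters, and lay a new batch in a cleaned, dried cage for every pup. This floor is workable, though its benefit over a clean one is known from practice rather than established side by side.

At around 600 lux, expect roughly nine in ten controls to approach, against a quarter to a half of limited-bedding pups. Score immobility separately, since a pup that fails to arrive may have stayed put or walked away.

Allow for the correlation among littermates, because rearing is assigned by litter, and budget for the smaller gap of about 90% versus 50%.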